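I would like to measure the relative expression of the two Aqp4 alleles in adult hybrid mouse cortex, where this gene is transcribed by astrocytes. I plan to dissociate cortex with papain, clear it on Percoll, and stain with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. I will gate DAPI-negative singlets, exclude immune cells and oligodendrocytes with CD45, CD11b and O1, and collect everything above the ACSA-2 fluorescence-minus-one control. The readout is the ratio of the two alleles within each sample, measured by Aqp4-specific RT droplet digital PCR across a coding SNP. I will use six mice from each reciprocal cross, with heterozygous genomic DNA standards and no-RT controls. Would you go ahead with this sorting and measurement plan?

My plan assumes that the allele ratio in the cells I recover is the ratio in cortical astrocytes generally. I know that papain, Percoll and an antibody gate will lose cells unevenly, so I need to work out whether any of those losses could favour one allele.

The strongest case I can build runs through the antibody. If ACSA-2 recognised one strain's ATP1B2 better, or dissociation damaged the epitope, I might collect a biased subset. But every astrocyte in a first-generation hybrid carries both parental copies of both genes. To distort my result, staining would have to track which Aqp4 allele a cell prefers, and I see no mechanism linking those. Collecting everything above the fluorescence-minus-one control also keeps dim cells. Astrocyte subtypes may differ in total Aqp4, but that alone leaves the ratio unchanged.

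Impurity worries me even less. A permissive gate could admit other cells, which would spoil a whole-transcriptome comparison, but cells that do not transcribe Aqp4 add nothing to either allele's count. Ambient Aqp4 RNA would come from the same animal's astrocytes.

What about the dissociation itself? It stresses cells and tears off processes, and I know that some Aqp4 message sits in those processes. A strain variant affecting transcript localisation or stress-induced decay could therefore shift the ratio. I cannot exclude that, but it requires a specific allelic difference for which I have no evidence. Ordinary losses would affect both transcripts together, so this is a remote risk that does not justify another experimental arm.

The assay could favour one SNP variant, but heterozygous genomic DNA supplies a known one-to-one standard for that. The no-RT controls reveal genomic carryover that would pull the ratio towards equality. Reciprocal crosses separate strain effects from parent-of-origin effects, and six mice per direction give me real biological replication.

Because the two alleles share the same cells and the same handling, I am quite confident that the weaknesses of this sort largely cancel in the quantity I want. I would go ahead with the sorting and measurement as written.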